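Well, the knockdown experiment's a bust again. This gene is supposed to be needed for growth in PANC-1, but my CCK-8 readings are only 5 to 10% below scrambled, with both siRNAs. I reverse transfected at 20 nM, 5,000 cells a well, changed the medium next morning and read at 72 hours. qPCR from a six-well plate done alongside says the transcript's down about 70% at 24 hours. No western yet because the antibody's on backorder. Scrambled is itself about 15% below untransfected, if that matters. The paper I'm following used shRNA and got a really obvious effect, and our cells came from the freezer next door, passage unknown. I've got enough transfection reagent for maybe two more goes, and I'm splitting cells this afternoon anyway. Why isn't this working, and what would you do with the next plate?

Most likely, 72 hours is too short. PANC-1 doubles in roughly two days, protein loss lags, and shRNA experiments usually run longer. Alternatively, 70% knockdown leaves enough protein, or crowded wells are flattening the signal. Scrambled's 15% drop suggests mild transfection toxicity.

Today, reverse transfect 1,500 cells per well at 20 nM, with slightly less lipid and PLK1 siRNA as a positive control if available. Read separate wells on days 3, 5 and 7, counting cells too. If only the counts fall below scrambled, trust them, since higher activity per cell could hide a deficit from CCK-8. Check RNA on day 5, freeze lysate for the western, and test those borrowed cells for mycoplasma.

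If the transcript rebounds, use your last go to transfect twice, three days apart. If knockdown holds and counts are normal, try shRNA or CRISPRi with a colony assay in authenticated cells.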